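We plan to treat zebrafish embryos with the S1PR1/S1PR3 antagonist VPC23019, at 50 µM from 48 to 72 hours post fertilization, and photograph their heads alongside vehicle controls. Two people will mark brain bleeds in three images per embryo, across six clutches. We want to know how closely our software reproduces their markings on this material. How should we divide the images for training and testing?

You are using a drug outside the species that gave it its label, where it may act on other receptors. This one appears to block at least four zebrafish subtypes, so blaming the bleeding on any one would require overexpression rescue tests and genetics.

Your reference, though, is what people mark in the photographs. Whichever receptors cause a bleed, the software either finds it or misses it, so no receptor validation is needed.

Split by clutch, keeping every embryo's images together. Train and tune on four clutches, and reserve two, with treated and control embryos in both sets. Report sensitivity and false positives alongside the agreement between your annotators.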